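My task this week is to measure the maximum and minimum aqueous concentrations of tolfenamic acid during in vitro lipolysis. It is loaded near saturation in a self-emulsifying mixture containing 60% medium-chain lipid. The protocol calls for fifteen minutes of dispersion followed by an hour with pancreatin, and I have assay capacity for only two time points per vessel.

I will sample just before adding pancreatin and about 5 minutes afterwards, stopping lipase immediately. Before digestion, drug in fine droplets stays in the supernatant, so that should be my maximum. Early digestion can drive it into dense oil and precipitate, from which it partly returns, so the one-hour sample could miss my minimum. After identical spins, the first supernatant should be near the total concentration and the second well below it. The timing has limited evidence behind it, so if they are not, I will request a fuller time course.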